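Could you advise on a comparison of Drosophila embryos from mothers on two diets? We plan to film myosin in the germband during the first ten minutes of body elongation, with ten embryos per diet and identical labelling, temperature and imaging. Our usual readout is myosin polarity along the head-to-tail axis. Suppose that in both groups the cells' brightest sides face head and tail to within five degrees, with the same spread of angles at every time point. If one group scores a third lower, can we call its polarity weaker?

Yes, and your usual readout is the right one to use.

A score along an axis is the cell's polarity amplitude multiplied by cos(2δ), where δ is the angle between its polarity and that axis. It misleads when groups differ in how well they line up. This happens in the early germband of twist mutants, where alignment differences overstate the shortfall relative to normal embryos. Not every lab obtains that result, so people making that comparison need to examine amplitude, its rate of change and unsigned angles in their own recordings.

Your two groups share the same angles throughout. The cosine therefore scales both equally, and at five degrees it takes less than 2% off either score. Direction cannot account for a drop of a third.

Set time zero at the start of elongation in each movie, and average the cell scores within each embryo. Plot both diets over time with confidence intervals, counting ten replicates per diet. If the difference you describe is clear against those intervals, report it as weaker myosin polarity.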